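Nine residues form the core of a peptide held up to T cells by an MHC class II protein. Nevertheless, shortening the stretch before that core from four residues to two can blunt the response, possibly by loosening the peptide's attachment.

Some nanobodies, miniature antibodies, bind a receptor on cells only when a particular drug is present. They can touch both drug and receptor, so drug-free tests overlook them. In both examples, something beyond the obvious binding unit contributes.

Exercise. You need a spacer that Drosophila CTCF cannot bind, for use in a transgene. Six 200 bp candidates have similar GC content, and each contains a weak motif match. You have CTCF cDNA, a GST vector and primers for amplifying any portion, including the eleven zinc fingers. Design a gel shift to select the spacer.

Solution. The choice rests on an absence of binding, which a stripped-down reagent can produce simply by lacking support. The fingers are comparable to the peptide core, while the remaining protein could contribute as the flank or drug does. Omit it, and your supposedly neutral spacer might carry a real site.

The fingers alone miss some sites that whole CTCF binds, perhaps through missing contacts or misfolding, so they cannot clear a spacer. Unlike the drug, the missing material belongs to the same chain and must be cloned with it. Purify full-length GST-CTCF from E. coli, check that it is intact, and titrate from a starting amount of 0.2 µg. Choose a spacer that stays unshifted throughout while a known site shifts.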